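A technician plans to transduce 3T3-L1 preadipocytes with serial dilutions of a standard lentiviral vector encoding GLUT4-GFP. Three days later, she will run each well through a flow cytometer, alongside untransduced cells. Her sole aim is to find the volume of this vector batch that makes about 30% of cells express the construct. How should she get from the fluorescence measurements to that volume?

The usual approach is to read the tag, and its flaw appears when the tag stands in for native GLUT4 after a knockdown. One 3T3-L1 adipocyte reporter line is known to largely miss siRNA effects on endogenous surface GLUT4 despite passing routine checks. Here, however, the quantity wanted is expression of the construct itself. GFP measures that directly, and the standard calculation holds.

Start with how a cell becomes fluorescent. Suppose a volume V contains T functional units per unit volume and is added to N cells. The mean number of successful transductions per cell is m = TV/N.

If these events occur independently and the cells are similarly susceptible, their number per cell follows a Poisson distribution. The chance of receiving none is exp(−m). The expressing fraction is therefore p = 1 − exp(−m), which rearranges to m = −ln(1 − p).

To obtain p, gate on live single cells and set the GFP threshold using the untransduced sample. If a fraction b of that control exceeds the threshold, and a fraction f of the treated sample does, then p = (f − b)/(1 − b).

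For each dilution, calculate T = −N ln(1 − p)/V, where N is the cell count at transduction and V is the volume of undiluted stock delivered. Use wells clearly above background and well below saturation, since small counting errors have large effects at either extreme. Check that neighbouring dilutions give similar values, and average them.

Finally, set p to 0.30. This gives m = −ln(0.70), or about 0.36, so the required volume is 0.36N/T under the same transduction conditions.

No step assumes that the fusion protein traffics like endogenous GLUT4. She should count GFP-positive cells as planned and use 0.36N/T as her working volume.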